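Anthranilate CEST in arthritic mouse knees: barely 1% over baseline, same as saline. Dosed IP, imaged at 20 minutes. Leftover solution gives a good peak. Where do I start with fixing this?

Start with delivery. CEST generally needs millimolar agent in the tissue, and an IP dose may never achieve that in the knee, or may peak well after 20 minutes. Place a tail vein catheter, collect two baselines, and slowly inject your highest established tolerated IV dose at neutral pH without moving the mouse. Scan every five minutes for an hour. Don't assume the IP dose is safe intravenously.

The next suspect is signal loss under physiological conditions, since pH, temperature and albumin binding can all alter exchange. Before using more animals, image 2, 5, 10 and 20 mM in both buffer and serum at 37 °C and pH 7.0 to 7.4, using your in vivo sequence. If both are weak, try 2 to 6 µT with about 3 seconds of saturation. If only serum is weak, suspect binding and consider another agent.

Finally, knees easily hide small effects. Use fat suppression and WASSR B0 correction, and draw regions on effusion and synovium, excluding marrow.

The quickest way to separate delivery from detection is to inject about 5 µL directly into a fresh cadaver knee. A clear peak points to delivery, while none points to acquisition or tissue effects. If IV dosing still fails, use intra-articular dosing, or iopamidol if you mainly need to show leakage into the inflamed joint. If you switch to salicylate, pilot IV aspirin DL-lysine alongside it. Aspirin is CEST-silent but hydrolyzes to salicylate within minutes and can give more kidney contrast, possibly through better delivery. That may not hold in knees, and both drugs could suppress the arthritis.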